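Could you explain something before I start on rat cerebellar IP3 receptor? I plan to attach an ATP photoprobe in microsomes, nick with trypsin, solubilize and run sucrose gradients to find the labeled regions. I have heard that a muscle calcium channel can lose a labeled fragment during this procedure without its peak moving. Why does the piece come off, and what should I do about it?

Detergent may loosen the fragment's contacts with the channel, but the cuts alone could free it, or it could dissociate during the long spin. The behavior itself is established for rabbit skeletal RyR1: most of its labeled C-terminal fragment stays well above a normally positioned peak, so the peak underreports that region. For your receptor this is grounds for a check, and the check is the same whichever cause applies.

Prepare digests labeled with and without excess ATP, and hold back a portion of each after solubilization. Collect the gradients completely, including the pellets. Run equal percentages of starting digest, peak, combined other fractions and pellet side by side, pooling only aliquots so that the individual fractions survive.

When the peak is short of a competable band, find the fractions containing it and sequence its N terminus. Competition alone cannot distinguish your receptor from other ATP-binding proteins. Measure it in those fractions as label divided by stain, less the same ratio with competitor. Put every confirmed, specifically labeled receptor fragment on your map, regardless of its depth in the tube.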